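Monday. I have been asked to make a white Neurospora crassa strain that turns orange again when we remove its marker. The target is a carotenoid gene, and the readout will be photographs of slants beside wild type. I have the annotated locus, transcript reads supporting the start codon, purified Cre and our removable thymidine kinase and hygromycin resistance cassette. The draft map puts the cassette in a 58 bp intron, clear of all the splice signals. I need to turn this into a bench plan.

That intron is only 58 bp long. Excision will leave 34 bp of loxP plus any cloning sequence outside the two sites, and loxP's inverted repeats could form a hairpin close to the splice signals. Impaired splicing is an untested explanation, but a scar there can substantially reduce function even with every signal preserved. I could get perfect excision and still have pale, late colour.

So my main change is the position. I will make the arms meet about 7 bp upstream of the start codon, deleting nothing. The cassette should still turn the slants white by separating promoter from coding sequence, while its scar can be nearly harmless there.

Next I will flank the marker with directly repeated loxP sites and write out the excised allele. I'll trim the cloning remnants and choose the orientation that adds no start codon.

Once I have purified a correctly targeted transformant and confirmed that it is white, I'll treat its protoplasts with Cre and select on fluorodeoxyuridine. I'll start at about 60 µg/L final concentration, checking that this suits Neurospora. A control without Cre will show how many colonies survive anyway.

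Resistance alone doesn't prove excision, so I'll genotype with two flanking primers and one inside the cassette, arranged to distinguish all three alleles. I want a product of wild-type length plus the scar. A plain wild-type band would point to leftover wild-type nuclei, and excised and cassette bands together would suggest mixed nuclei.

Finally, I'll grow several confirmed excisants, wild type and the white parent from equal inocula. I'll record when colour appears and how deep it gets, then fix the scoring day and threshold.

That comparison is also my check on the design. The supporting evidence is narrow, other labs' results are mixed, and this gene could be sensitive upstream.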